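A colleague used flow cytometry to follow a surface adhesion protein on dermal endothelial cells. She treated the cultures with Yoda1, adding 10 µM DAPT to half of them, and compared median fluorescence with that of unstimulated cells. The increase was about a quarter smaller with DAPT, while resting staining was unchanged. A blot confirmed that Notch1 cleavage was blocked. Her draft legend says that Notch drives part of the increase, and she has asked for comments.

The legend goes beyond the evidence. At this dose, DAPT can reduce Yoda1-evoked calcium entry by roughly 30%, which could lower the staining without Notch playing any part. Unchanged resting staining and blocked cleavage would be expected under either explanation.

She should first record fura-2 signals in sister wells, matching her doses and inhibitor timing. After integrating the baseline-subtracted 340/380 ratio over a fixed window that includes the plateau, she should subtract the corresponding control without Yoda1. The calcium loss is 1 − (area with DAPT / area with vehicle). Her own measurement matters because the 30% figure rests on limited evidence. Neither figure can be subtracted from the staining loss, since the relationship may be nonlinear.

Next, she should repeat the cytometry with 5 µM GI254023X, an ADAM10 inhibitor, confirming that it blocks cleavage and spares calcium in her cells. Lower staining would support the pathway, and NOTCH1 knockdown with its own calcium check would test the receptor. Meanwhile, the legend should report the reduction and say that weaker calcium entry could explain it.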